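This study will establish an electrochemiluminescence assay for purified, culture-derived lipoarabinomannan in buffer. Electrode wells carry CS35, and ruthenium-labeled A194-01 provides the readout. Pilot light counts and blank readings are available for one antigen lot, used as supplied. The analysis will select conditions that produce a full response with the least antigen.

Most analysts would first optimize antibody concentrations, which cannot expose termini that esters probably mask. We will therefore deacylate the LAM in 0.25 N NaOH, initially for two hours at 37 °C, then neutralize and desalt it. Antibody capture makes the lost lipid dispensable. Treated and mock-treated portions will be matched by carbohydrate and titrated together. The primary endpoint will be mock EC50 divided by treated EC50. Saturation at roughly tenfold lower concentration is plausible, but that expectation comes from ELISA and requires confirmation on this instrument.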